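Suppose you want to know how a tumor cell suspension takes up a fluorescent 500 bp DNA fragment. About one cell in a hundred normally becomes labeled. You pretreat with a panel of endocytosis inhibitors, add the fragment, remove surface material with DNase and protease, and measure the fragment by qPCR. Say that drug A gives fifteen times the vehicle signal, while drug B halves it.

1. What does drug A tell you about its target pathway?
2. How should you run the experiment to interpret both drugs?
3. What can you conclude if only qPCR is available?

**Answer 1.** A hasty report would rule out A's pathway, or claim that blocking it stimulates another. Neither follows. The extract pools every cell, so comparable entry into a few percent of the normally unlabeled cells would outweigh complete inhibition in the original 1%. Some inhibitors raise the signal about 5- to 30-fold in such populations despite stripping, possibly through membrane damage. A's pathway remains untested.

**Answer 2.** Titrate several drugs per pathway against vehicle in these cells, since the drugs that cause rises differ between cell types. Treat for 30 minutes at 37°C and wash.

Give 500,000 cells 0.1 μg probe in 500 μl additive-free medium for 30 minutes at room temperature in darkness. Include a membrane-impermeant dye, even at titrated doses. Wash, then count labeled cells and compare dye staining in parallel treated and vehicle samples by flow cytometry.

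Strip the qPCR samples at 37°C with 10 μg/ml DNase and 10 mM MgCl2 for 10 minutes, then 20 μg/ml proteinase K for 30 minutes, washing twice after each. Extract DNA, quantify the probe against a genomic reference, and compare with the counts, which can fall even when the qPCR signal does not.

If dye-positive cells carry much probe, first try lower doses, other drugs or sorting intact cells. If they carry little, proceed unless labeling or the stripped signal has risen, as it has with A. In that event, strip and image dye-negative cells to tell binding from entry.

**Answer 3.** Drug B provides a lead. Repeat it alongside an independent inhibitor of the same pathway, since some drugs change direction between runs. Assign that route only if both reproducibly lower the stripped signal, and report A's pathway as untested.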